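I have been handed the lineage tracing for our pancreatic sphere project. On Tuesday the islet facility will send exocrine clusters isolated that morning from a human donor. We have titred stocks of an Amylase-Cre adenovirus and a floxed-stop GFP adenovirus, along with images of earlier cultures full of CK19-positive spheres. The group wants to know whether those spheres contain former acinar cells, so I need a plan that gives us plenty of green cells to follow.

Cre here depends on the amylase promoter, which human acinar cells rapidly shut down at 37°C as they turn duct-like. A night with virus in the incubator would cost me promoter activity while the vectors were still arriving. At 4°C the cells stay acinar and adenoviral transduction still works, so I will transduce overnight in the cold. They probably collect vector there and make Cre on rewarming, before the promoter fades. I can hope for nearly 30% labelling, more than a warm night gives. I must allow the whole night, because three cold hours can be worse than three warm ones.

1. On Tuesday I will wash the intact clusters twice in PBS, letting them settle for five minutes each time.
2. I will resuspend them in cold, serum-free Advanced RPMI with antibiotics.
3. Each virus goes in at a multiplicity of infection of 100, so its volume is 100 × cell number ÷ infectious titre. Two million cells need 20 µL of a stock at 10¹⁰ infectious units per mL.
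4. The tube stays at 4°C overnight.
5. On Wednesday I will wash off free virus and add medium with 5% fetal bovine serum, about 10 mL per 100 µL of settled cells.
6. I will culture at 37°C in non-adherent dishes, feeding every other day.
7. After about five warm days I will count GFP-positive cells per nucleus. Looking straight after refrigeration is pointless, since cold cells make almost no reporter.

The evidence is thin, and my expected yield applies to directly plated cells, so I will compare cold and warm nights in suspension with this donor. A reporter-only dish will reveal leakiness, and constitutive GFP virus will separate poor delivery from promoter silencing. I also need to check acinar specificity early, because rewarmed cells still lose amylase and gain CK19 and SOX9.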